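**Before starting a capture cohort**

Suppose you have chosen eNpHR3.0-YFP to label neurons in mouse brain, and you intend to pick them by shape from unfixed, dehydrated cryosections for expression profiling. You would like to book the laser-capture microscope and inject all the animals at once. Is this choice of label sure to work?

A capture image comes from whatever fluorophore remains after freezing, drying and solvents. Soluble GFP vanishes under routine processing, whereas your fusion still outlines dentate granule cell somata and dendrites. It is the right starting choice, and these steps establish whether it suits your experiment.

1. Confirm that the construct is a direct fusion, because attachment to the transmembrane protein preserves the signal.
2. Label sparsely, so that dendrites can be distinguished. About 10% works for granule cells.
3. Inspect a paraformaldehyde-perfused sample, which separates expression or imaging faults from processing losses.
4. Run the real preparation, since fixed tissue can mislead. Immediately before capture, air-dry 10–12 µm sections on glass for five minutes, then use 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute).
5. Test other tissues, membrane slides or closely related subtypes first. The outlines are known to separate neurons from non-neuronal cells.
6. Match the construct across groups, because a functional pump may alter transcripts.
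7. Inject the full cohort once the pilot shows the shapes you need.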